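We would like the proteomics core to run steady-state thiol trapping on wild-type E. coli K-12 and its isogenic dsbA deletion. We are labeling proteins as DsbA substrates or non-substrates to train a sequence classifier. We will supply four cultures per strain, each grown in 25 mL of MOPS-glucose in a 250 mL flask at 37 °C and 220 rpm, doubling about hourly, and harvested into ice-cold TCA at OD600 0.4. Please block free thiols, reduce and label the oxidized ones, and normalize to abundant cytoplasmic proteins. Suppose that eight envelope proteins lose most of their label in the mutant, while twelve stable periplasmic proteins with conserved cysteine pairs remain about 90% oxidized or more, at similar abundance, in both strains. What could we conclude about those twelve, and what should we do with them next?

My first inclination is to call the twelve non-substrates, but I need to check whether a real substrate could give the same result.

Oxidation after harvest seems unlikely because cold TCA quenches thiol exchange. Similar abundance argues against the mutant degrading most reduced molecules and leaving only oxidized survivors. The eight responders also show that the deletion has an effect and the chemistry can detect it.

However, those eight may simply be the proteins that oxidize most slowly without DsbA, or are degraded when reduced. They do not show that every substrate would respond. Steady-state trapping measures how much protein has become oxidized, whereas the label I want concerns what normally oxidizes it.

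These cultures are well aerated, and the twelve proteins are stable, so slower oxidation has time to act. MOPS-glucose lacks the cystine of rich medium, but oxygen, trace metals and other enzymes remain possible routes. If growth alone replenishes the reduced pool, the oxidized fraction is k/(k + μ), where k is the oxidation rate constant and μ is the growth rate. Reaching 90% requires k = 9μ, giving an oxidation half-time of 60/9, or about seven minutes. A protein that DsbA normally oxidizes within seconds could therefore be slowed enormously and still look nearly unchanged.

I can conclude confidently that the twelve do not need DsbA to become mostly oxidized under these conditions. I cannot conclude that they are non-substrates, and using them as negatives risks teaching the classifier ease of background oxidation.

I would leave them unlabeled and measure oxidation of newly made protein in both strains by a short pulse-chase, with acid quenching and thiol trapping from seconds to about twenty minutes. A clear delay in the mutant would support a substrate label, while equally fast, time-resolved oxidation would support DsbA independence. I expect at least some to prove substrates, though these data cannot tell me which or how many.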